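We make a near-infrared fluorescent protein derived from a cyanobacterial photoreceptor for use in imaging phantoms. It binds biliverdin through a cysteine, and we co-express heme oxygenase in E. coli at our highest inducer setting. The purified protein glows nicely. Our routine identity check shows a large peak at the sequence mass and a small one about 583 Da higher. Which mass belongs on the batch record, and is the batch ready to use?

Record both. The lighter species is empty protein (apo), and the heavier carries biliverdin (holo). Your batch appears mostly empty, which the glow cannot reveal because empty chains are dark.

Using denaturing LC-MS data, sum over the elution of both species, deconvolute, and report holo/(apo + holo). This estimates the loaded fraction if the two ionize similarly, and it works because your pigment is covalently attached.

Then look at your induction. Heavy expression probably produces chains faster than the oxygenase can supply pigment. Grow your usual culture beside one with a tenth as much inducer, and compare loading along with yield. In smURFP, such a change can move loading from a small minority of chains to a large majority. Evidence beyond that protein is lacking here, so check yours directly.

To fill the remaining sites, try incubating the gently induced material with a tenfold molar excess of biliverdin, then repurify it. Look for a smaller apo peak and more pigment absorbance per milligram before casting any phantoms.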